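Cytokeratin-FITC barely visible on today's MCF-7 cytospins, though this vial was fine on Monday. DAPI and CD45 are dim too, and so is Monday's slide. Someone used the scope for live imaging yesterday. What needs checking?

The microscope was probably left on gentle live imaging settings, since all three channels and Monday's slide are dim. Put Monday's slide back on and check these in order:

- Restore the lamp or LED power, remove any neutral density filters and open the excitation diaphragms.
- Reload your usual exposure, gain, binning and display range, using Monday's image metadata if needed.
- Make sure the port selector sends all the light to the camera and no DIC analyser is in the path.
- Check the objective for leftover oil or a moved correction collar.

If it looks bright by eye, concentrate on the camera and port. If it stays dim everywhere, try another scope, and if it's fine there, have your light guide and lamp checked. There's no need to restain.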